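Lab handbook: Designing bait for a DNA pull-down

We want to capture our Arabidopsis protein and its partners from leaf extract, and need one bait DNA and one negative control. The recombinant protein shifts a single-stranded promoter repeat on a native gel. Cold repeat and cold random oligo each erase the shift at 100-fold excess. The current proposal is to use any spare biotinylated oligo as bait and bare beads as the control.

Rank candidate baits by affinity first. Abundant competitor can erase a shift despite binding weakly, so an arbitrary bait could capture very little.

1. **Test both strands separately, the duplex, and scrambles matched for length and composition.** This matters most, because the strand we labeled may be the poorer target.
2. Vary repeat number at fixed length until binding plateaus. One copy may bind too weakly to detect.
3. Measure each DNA directly by surface plasmon resonance, loading about 60 response units each so that surfaces are comparable. Begin with a blank and twofold protein steps from 50 to 800 nM, then adjust to bracket each dissociation constant (Kd).
4. Fit equilibrium response to R = Rmax × P/(Kd + P), where P is protein concentration. Compare ratios of Kd values, calling them apparent because repeats offer several sites.
5. Run any fusion tag alone to exclude it as the binder.

Use the tightest binder as bait and a weakly binding scramble as the control. If all bind alike, the original proposal is reasonable with any of these DNAs. Neither outcome establishes targeting in leaves.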